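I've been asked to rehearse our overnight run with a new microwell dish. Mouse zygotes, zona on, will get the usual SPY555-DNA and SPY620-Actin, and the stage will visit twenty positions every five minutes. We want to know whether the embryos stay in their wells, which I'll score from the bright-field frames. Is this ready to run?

I'm labeling cells from outside with their coat still on. A porous covering is no guarantee of good staining, so the preparation can limit what I see. Here that is a real possibility: mouse zygotes reportedly label much more strongly with these dyes after acid Tyrode's removes the zona, for reasons unknown. If I were hunting for faint chromosomes, I might miss some.

But weak labeling can only mislead me if my answer depends on fluorescence. Mine depends on whether an embryo's outline is still inside its well in transmitted light. Both dye channels could be blank and I would give every well the same score.

So it's ready. I'll leave the zonae on, stain as usual, run the twenty positions overnight, and count the embryos that have stayed put.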